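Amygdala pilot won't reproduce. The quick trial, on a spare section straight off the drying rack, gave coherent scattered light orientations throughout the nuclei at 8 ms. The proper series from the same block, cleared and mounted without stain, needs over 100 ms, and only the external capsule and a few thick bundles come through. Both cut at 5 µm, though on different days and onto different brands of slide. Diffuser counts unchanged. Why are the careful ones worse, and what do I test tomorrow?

Most likely, taking the wax out removed your contrast. A section straight off the drying rack, assuming these are paraffin, still has wax around its fine structure, which probably increases the refractive index differences that scatter light. Once cleared in xylene and mounted without stain, it is almost transparent, so thick bundles still stand out but gray matter sinks into the noise. That fits the much longer exposure, and the steady diffuser counts argue against the rig. Slide brand or cutting day is unlikely to explain so large a change.

Tomorrow, follow one spare section through the process. Scan it dry in wax, then dewax, clear and mount it exactly as you did the series, and scan the same field again. Take both an 8 ms stack and a properly exposed one each time, and compare peak height relative to the mean as well as brightness. If the nuclei vanish on that same piece of glass, you have your answer. Rescan the original trial slide as a control. Only if the signal survives mounting would I compare blank areas of the two slide brands and check section thickness.

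Also make sure the pilot was showing anatomy, because knife marks, chatter and wax texture can give coherent orientations too. Directions should follow the external capsule and vary sensibly between nuclei. Be suspicious if they line up with the cutting axis or continue into the empty wax. An adjacent myelin or neurofilament stain is a good independent check.

If the pilot holds up, image future sections in wax before any further processing. For the existing series, soak the coverslip off one slide in xylene, rehydrate through graded alcohols, and image it coverslipped in water or PBS to see whether that restores enough index mismatch. If that's still weak, try a stain such as silver or Luxol fast blue before remounting. The choice matters little, and expect only partial recovery in the nuclei, so recut if the block allows. Longer exposures and averaging will reduce noise, but won't replace the lost contrast.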